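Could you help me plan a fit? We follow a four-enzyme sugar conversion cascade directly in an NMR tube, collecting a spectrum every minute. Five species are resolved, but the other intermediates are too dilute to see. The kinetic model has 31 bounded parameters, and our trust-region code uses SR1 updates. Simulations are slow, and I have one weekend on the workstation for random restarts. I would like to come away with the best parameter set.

Set the code to search a two-dimensional subspace at each iteration. A full exact solve promises to exploit SR1's negative curvature, but that curvature may be an artifact. Greater exposure to such errors is the likely reason exact steps tend to buy fewer good fits for the same number of gradients.

1. Work with the bound-scaled gradient ĝ and Hessian H, keeping realistic limits on every constant.
2. Get −H⁺ĝ by SVD. If H is indefinite beyond rounding error, replace this with its lowest eigenvector, without expecting much from that curvature.
3. Orthonormalize it with ĝ to give Q. Minimize ĝᵀQq + ½qᵀQᵀHQq inside the trust region and convert Qq back to parameter units.
4. For boundary crossings, use the most promising of truncation, reflection and constrained gradient descent.

Other groups have had mixed results, so spend Friday running both solvers from one set of starts. Compare the number landing within two log-likelihood units of the best fit from either, and that number divided by gradients used. Give the exact solver the weekend only if it plainly leads.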